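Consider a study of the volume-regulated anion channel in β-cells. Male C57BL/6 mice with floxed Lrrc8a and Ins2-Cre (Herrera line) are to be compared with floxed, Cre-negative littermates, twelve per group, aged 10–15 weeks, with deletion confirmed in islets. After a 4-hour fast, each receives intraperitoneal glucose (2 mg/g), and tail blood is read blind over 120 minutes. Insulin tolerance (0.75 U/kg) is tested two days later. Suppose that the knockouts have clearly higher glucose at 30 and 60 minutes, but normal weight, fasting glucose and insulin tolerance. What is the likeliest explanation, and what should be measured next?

Higher glucose after a load, with normal fasting glucose, weight and insulin tolerance, points me towards insulin secretion. Before accepting that, I want to check what else the mice experience. Fasting, restraint, injection and tail sampling all affect glucose, but both groups share them. The glucose solution is also an osmotic load, although a small one once distributed through body water, and two days is ample recovery before the insulin test. The loxP sites are present in both groups.

The Cre transgene is the one thing besides the deletion that isn't shared. Some insulin-promoter Cre lines impair glucose tolerance by themselves, with effects attributed to Cre, the insertion site or an accompanying growth hormone minigene. However, that concern attaches mainly to the Magnuson RIP-Cre line, and the Herrera line is generally regarded as having normal glucose tolerance. It would need a clear defect of its own to explain this result, which I think unlikely.

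Could Cre also delete Lrrc8a in the hypothalamus? Insulin promoters can be active there, but this driver is comparatively restricted, and normal weight and insulin sensitivity give me little reason to favour a central effect. There is also a direct β-cell mechanism available. These cells maintain high internal chloride, so opening the channel during glucose-induced swelling lets chloride out and assists the depolarization caused by KATP closure.

My likeliest explanation is therefore reduced or delayed glucose-stimulated insulin secretion caused by β-cell loss of LRRC8A. I would next measure plasma insulin at 0, 2, 5, 15 and 30 minutes after glucose, expecting a blunted early rise. I would then perifuse isolated islets with glucose and KCl, and measure insulin content and β-cell mass. A weak early glucose response with preserved KCl response, content and mass would place the defect in stimulus coupling. Cre-only mice would be a useful confirmation.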